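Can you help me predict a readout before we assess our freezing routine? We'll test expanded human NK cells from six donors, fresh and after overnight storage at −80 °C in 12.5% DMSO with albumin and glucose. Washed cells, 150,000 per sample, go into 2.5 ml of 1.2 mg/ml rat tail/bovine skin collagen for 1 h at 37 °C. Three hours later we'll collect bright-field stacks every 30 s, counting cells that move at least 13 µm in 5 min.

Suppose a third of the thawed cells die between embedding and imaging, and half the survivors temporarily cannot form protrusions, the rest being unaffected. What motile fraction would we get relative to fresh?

NK cells cross collagen by extending protrusions and squeezing through its pores. Dead cells and cells that cannot protrude stay trapped where they are, so neither will travel 13 µm in 5 min. Cells that die after embedding cannot be washed away and will generally still be visible in bright field.

Of every 150,000 thawed cells, 50,000 are therefore dead, 50,000 are alive but stationary, and 50,000 behave like fresh cells. Your motile fraction will be **about one third of fresh**, provided the protrusion defect lasts through imaging. If 30% of fresh cells move, expect about 10% of thawed cells to do so.

Could that gap be peculiar to this collagen? It would require the affected cells to be capable of moving in a gel with different pores or adhesiveness, but these cells are dead or unable to protrude. The matrix sets the baseline for functional cells in both groups, leaving the ratio intact.

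If you exclude dead cells with a viability stain, the fraction becomes about half of fresh.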